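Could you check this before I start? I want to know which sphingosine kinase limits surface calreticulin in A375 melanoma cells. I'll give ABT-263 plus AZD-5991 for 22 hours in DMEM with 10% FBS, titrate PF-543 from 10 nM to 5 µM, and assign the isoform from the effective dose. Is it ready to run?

Not quite. You're stopping cells from making something while keeping them in a fluid that contains it. Whenever a need is met by a second route, changing the first does little, and it looks unimportant. Some rhinoceros stem cells gain nothing from a second round of the growth factor BMP4, possibly because the first round was enough.

Your second route is serum, which carries the kinases' product, sphingosine-1-phosphate (S1P). It could hide SphK1 inhibition at nanomolar doses, leaving only a micromolar response that you would credit to SphK2.

Needing micromolar PF-543 in ordinary FBS doesn't show that SphK2 must be inhibited. In DLD-1 colon cancer cells, 100 nM can suffice once serum lipids are removed. For A375 this is only a suspicion, so test it in your first run. Plate normally for 24 hours, rinse, and treat in 5% delipidated FBS, with 5% ordinary FBS alongside. Use a submaximal stimulus in each, and make 100 nM your main comparison. Enhancement there would support SphK1 inhibition being sufficient.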